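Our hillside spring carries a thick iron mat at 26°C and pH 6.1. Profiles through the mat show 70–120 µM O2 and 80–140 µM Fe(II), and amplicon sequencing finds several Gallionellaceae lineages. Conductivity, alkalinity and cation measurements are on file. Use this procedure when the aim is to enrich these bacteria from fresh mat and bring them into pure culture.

Use liquid medium over a slanted FeS plug with an FeS-free shelf beside it, and match the spring's O2 and Fe(II) at that shelf. Oxide-laden cells fall to the bottom, where a flat plug would deprive them of oxygen. Semisolid overlays deliver too little of both solutes for this mat.

1. Reproduce the spring's Na, K, Mg and Ca, confirming by conductivity, because standard mineral medium tends to enrich less well. Supply 0.2 mM ammonium, 0.3 mM phosphate, trace metals and vitamins. Set pH and alkalinity with bicarbonate and CO2 once autoclaved.
2. Dispense 1–2 mL of sterile 0.5% agarose medium into a 10 mL screw-cap tube. Wait 30 minutes so it can support the plug.
3. Combine FeS suspension and medium 1:1, add 1.3% agarose and autoclave. Pipette 0.5–0.8 mL onto one side at about 45° and leave it tilted until firm. Remake any tube whose base is completely covered, since the exposed shelf matters most.
4. Overlay with 4 mL of medium without agarose. Leave air above, because the shelf receives less oxygen than the surface.
5. Test uninoculated tubes across two weeks with an O2 microelectrode and a colorimetric Fe(II) assay. Sample at the shelf, where cells will live, and try changing plug size or liquid depth if readings fall outside the mat's range.
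6. Introduce 100 µL of 10^-4 to 10^-6 mat dilutions. Always include the most dilute, which may enrich best. Keep tubes dark at 26°C for 14 days to exclude phototrophic growth.
7. Recover the shelf precipitate and quantify Gallionellaceae against total bacterial 16S by qPCR. Use this to choose a tube, remembering that gene copies are not cell counts.
8. Run that culture through three or four dilution series to 10^-7 to remove companions, then confirm purity. Compare isolates with the mat's sequences, because support for this procedure comes largely from one site and the commonest lineage can be missed.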